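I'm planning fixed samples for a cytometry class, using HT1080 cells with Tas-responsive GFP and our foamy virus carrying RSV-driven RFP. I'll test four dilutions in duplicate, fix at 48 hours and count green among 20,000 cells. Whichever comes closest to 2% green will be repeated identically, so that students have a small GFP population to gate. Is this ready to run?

Counting green does rely on a step beyond infection, and such readouts drop positives that never take the step. Colony counts similarly understate fusion in some fungal mutants, probably because fused cells fail to grow. In your system only about a tenth of red cells activate the Tas indicator by two days, so green would badly underestimate the number infected.

That causes an error only if you want the number infected, however. You want a sample that is 2% green, and you are measuring exactly that, under the conditions you will use again. However many red-only cells there are, the same dilution wins.

Go ahead as written. At 2%, your 20,000 cells will give about 400 green events, for roughly 5% relative counting error. Average the duplicates and choose the closest dilution.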